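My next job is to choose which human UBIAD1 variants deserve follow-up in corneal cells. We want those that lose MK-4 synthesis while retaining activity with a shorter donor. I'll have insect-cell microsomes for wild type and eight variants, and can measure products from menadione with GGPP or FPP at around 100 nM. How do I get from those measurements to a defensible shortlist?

A ratio of MK-4 to MK-3 reflects the buffer as well as the protein. With wild-type UBIAD1 in these microsomes, added magnesium depresses the GGPP reaction and lifts the FPP reaction. A standard supplemented mix could push a generally weak variant's MK-4 below detection while leaving MK-3 visible, mimicking the selective defect I want.

Before screening, I'll run wild type with each donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂, checking changes against NaCl of equal ionic strength. I'll also try pH 7.0 and 8.5. I can't simply borrow settings, because laboratories disagree, and purified yeast-made enzyme at 10 µM GGPP likes both magnesium and the lower pH.

Next I'll assay the panel in one shared buffer and at each donor's optimum, starting with no supplement for GGPP. I'll correct for UBIAD1 expression, divide by wild-type activity under identical conditions, and record magnesium beside every value. Promising variants will get their own titrations. Those whose selective MK-4 deficit persists at their best conditions will go on the shortlist.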